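When a class of offspring is missing from a fly cross, a hasty reader blames poor husbandry. With the expression tool 109-30-Gal4, the cause can be the tool itself. It is inserted in the gene sickie, so pairing it with a lethal sickie mutation leaves essentially no survivors.

Hamster cells invite a similar slip when used as negative controls for particles aimed at a human receptor. Their faint signal gets dismissed as nonspecific, although it probably comes through the hamster's own receptor. One stock lacks something and the other seems to supply something, yet both were presumed neutral.

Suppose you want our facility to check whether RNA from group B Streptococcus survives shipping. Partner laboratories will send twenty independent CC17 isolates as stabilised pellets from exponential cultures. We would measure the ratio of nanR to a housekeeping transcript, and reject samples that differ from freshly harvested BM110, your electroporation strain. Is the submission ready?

Here too, a familiar tool is presumed to contribute nothing of its own, so any inherited difference will be charged to handling. BM110 resembles the fly line in missing a function, and the hamster cells in setting a misleading baseline.

It lacks SagCOH1II, the restriction-modification system that makes about 90% of CC17 isolates hard to transform. Methylation by that system also raises nanR transcription. Around eighteen of your twenty samples should therefore have higher ratios than BM110 even if they arrive in perfect condition, and you could reject good RNA along with a good shipping method.

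Please revise the submission. Establish carriage from assemblies, requiring intact coding sequences, and confirm it with a methylation-sensitive digest. Supply a fresh carrier alongside BM110 for every run, so that samples can be read against the matching control. To isolate the effect of transport, split one culture of each control, ship half, and compare it with the half extracted immediately.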